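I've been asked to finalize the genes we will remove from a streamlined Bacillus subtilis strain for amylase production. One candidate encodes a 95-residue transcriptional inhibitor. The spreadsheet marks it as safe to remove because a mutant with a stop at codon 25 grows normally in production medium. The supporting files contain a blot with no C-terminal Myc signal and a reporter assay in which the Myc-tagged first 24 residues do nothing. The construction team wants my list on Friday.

These data arise when ribosomes translate 24 codons, reach the new stop and release a peptide without ever reaching Myc. The blot would be blank whether that peptide worked or not. The reporter assay used a different molecule, lengthened by about two fifths by its tag. That could be enough to disable a fully active fragment. Our mutant might therefore grow well because it still has a working inhibitor, which the planned deletion would take away.

Before approving removal, I need to do the following.

1. I'll inspect the gene for everything the mutant could produce, including proteins from downstream in-frame starts.
2. I'll build a comparator that produces none of them, using a stop at codon 2 and disabling any internal starts. That keeps the transcript nearly identical. Changing only the first start could leave a shorter protein.
3. I'll run the reporter with wild type, the exact codon 25 allele, this null and an empty control together, all untagged and in a host lacking the native gene. This is the crucial missing experiment.
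4. I'll compute (null − mutant)/(null − wild type) from normalized signals. A result near zero supports lost inhibition. A result near or above one means our supposed knockout still works.
5. I'll disregard the Myc fragment unless it behaves like its untagged twin. Trying another tag or the other end would leave the same doubt.
6. I'll grow a chromosomal null in production medium. If it is normal, I can approve a deletion that spares overlapping genes. If only the null struggles, I'll keep the gene and test rescue by the untagged fragment.

The evidence behind this worry is narrow and gives me no odds. Friday's list will say, "Hold. Truncation at codon 25 caused no detectable growth defect, but the remaining peptide may be active, so the requirement is unresolved."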